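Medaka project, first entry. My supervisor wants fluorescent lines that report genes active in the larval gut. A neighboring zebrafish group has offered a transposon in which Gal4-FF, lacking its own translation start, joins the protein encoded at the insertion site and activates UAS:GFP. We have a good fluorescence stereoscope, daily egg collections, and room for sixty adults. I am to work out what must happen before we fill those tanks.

What worries me is how little activator each cell will contain. It can only be made as part of a trapped protein, at that protein's usual level. In zebrafish this arrangement can leave a small Gal4-FF screen with no lines at all, probably because the weakened fusion drives too little reporter. Simply adding founders is no reliable remedy. Meanwhile, Gal4-VP16 fusions have not shown the overt toxicity that FF was designed to avoid.

So my starting choice is VP16, cloned into the same backbone. The support for this is narrow and comes from another species, which makes a medaka pilot essential.

I will inject sibling eggs with equal amounts of either plasmid, each with and without transposase mRNA. The zebrafish recipe of 25 pg DNA and 25 pg mRNA is a starting point. I will match developmental stage and camera settings, confirm that the controls without transposase are dark, and compare brightness. A weaker FF signal rules that version out. Only then will I grow up the brightest 20–30%, watching their health as they develop.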